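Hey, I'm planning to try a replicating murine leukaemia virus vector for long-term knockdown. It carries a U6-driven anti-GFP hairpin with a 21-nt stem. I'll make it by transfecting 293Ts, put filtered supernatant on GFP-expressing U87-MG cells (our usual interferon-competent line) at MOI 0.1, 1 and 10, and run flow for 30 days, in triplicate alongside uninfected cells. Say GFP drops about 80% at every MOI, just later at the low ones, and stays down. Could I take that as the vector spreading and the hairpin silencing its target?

The starting numbers make your low MOI especially informative. MOIs of 0.1, 1 and 10 should initially infect roughly 10%, 63% and nearly all of the susceptible cells. Without spread, the lowest dose could remove only about a tenth of total GFP. With an infection cycle of a day or two in dividing cells, it could reach most of the culture in roughly one to two weeks. GFP's half-life of about a day adds several days of lag, so 30 days is ample. Once cells are infected, receptor interference limits further entry, which helps explain a common plateau.

I did consider whether the hairpin or virus could induce interferon and lower GFP nonspecifically. However, a 21-nt stem is below the roughly 30 base pairs needed for efficient PKR activation, and MLV is a weak inducer. Some response is possible, but it would need to cut GFP per cell fivefold for weeks. A general shutdown that strong should visibly impair growth and hinder the virus itself, making the same stable endpoint across a hundredfold dose range unlikely.

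The other thought is that hairpin or plasmid carried over from the 293Ts could silence GFP without replication. That material would scale with the inoculum and be diluted roughly a thousandfold or more over ten-plus doublings. It would give an early effect that fades, whereas your low-dose cultures catch up and stay down.

So yes, provided the cultures keep growing about normally, I'd take that result as the vector spreading and the hairpin durably silencing GFP. You should see a GFP-low population gradually take over at MOI 0.1, and an earlier shift of nearly the whole population at MOI 10. A scrambled-hairpin vector would formally establish sequence specificity for publication, but I'd expect it to leave GFP essentially unchanged.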